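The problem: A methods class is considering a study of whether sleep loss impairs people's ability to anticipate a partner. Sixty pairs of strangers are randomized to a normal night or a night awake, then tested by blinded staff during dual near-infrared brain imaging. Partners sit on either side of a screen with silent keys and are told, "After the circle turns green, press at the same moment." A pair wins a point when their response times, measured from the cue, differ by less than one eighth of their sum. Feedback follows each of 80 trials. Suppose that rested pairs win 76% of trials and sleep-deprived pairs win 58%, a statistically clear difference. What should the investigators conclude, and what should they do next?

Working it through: Randomization and blinded testing make it reasonable to attribute the lower win rate to the night awake. The screen and silent keys largely exclude following a partner by sight or sound. What remains uncertain is whether winning requires anticipation at all. Synchrony indicates mutual prediction when the partner is the source of timing, but here both people see the same cue. Two people reacting independently could often coincide, although findings on whether this is enough to win vary across labs.

The rule awards a point whenever the slower response is less than nine sevenths of the faster. Around 300 milliseconds, that allows a gap of about 75 milliseconds. Simple slowing therefore cannot explain the deficit, since multiplying both times changes nothing and adding a common delay makes winning easier.

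Variability is harder to dismiss. On a logarithmic scale, the permitted difference is about 0.25. Two independent responders with equal typical speeds, each varying by about 15% between trials, would have differences with a standard deviation near 0.21 and win roughly 76% of the time. Raising individual variability to 22% gives roughly 58%. Both results can thus arise with no anticipation whatever, and more variable reactions, including lapses, are a well-established effect of sleep loss.

Feedback could still let partners adjust to each other, but the totals do not show that they did. Nor would greater synchrony between rested brains settle it, because shared cues and closely timed movements can align the imaging signals.

The existing response times can test this. Each person should be rescored against members of other pairs in the same sleep condition, matched by trial number, preserving individual variability and practice while removing interaction. The relevant quantity is the advantage of real over artificial pairs, and whether sleep loss reduces it. Even that advantage could reflect settling on a common pace rather than prediction.

It seems likely, though not certain, that artificial pairs will reproduce much of the 18-point gap. The investigators should report that sleep loss lowers success on this task, withhold the claim about anticipation, and run the re-pairing analysis before collecting anything further.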